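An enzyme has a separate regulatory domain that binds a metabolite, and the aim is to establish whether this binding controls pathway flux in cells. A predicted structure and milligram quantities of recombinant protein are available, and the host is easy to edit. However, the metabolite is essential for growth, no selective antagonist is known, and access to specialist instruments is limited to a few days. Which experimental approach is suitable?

I would make point mutations that abolish metabolite binding, introduce them at the endogenous locus and measure flux. This tests the regulatory site without removing the essential metabolite.

Choose five or six pocket substitutions using the predicted structure and conservation. Test the purified variants by thermal shift or equilibrium dialysis, and assay activity across metabolite concentrations alongside wild type. Keep two that lose binding but retain normal folding, oligomerisation and metabolite-free kinetics. If the domains touch, even a folded mutant might alter flux by disturbing their interface. Should the kinetics leave doubt, compare ligand-free ¹H-¹⁵N HSQC spectra of the wild-type and mutant regulatory domains, and favour variants whose shifts spare the predicted interface.

Compare edited cells with wild type and a reverted control, checking that enzyme abundance matches. Feed a carbon-13 precursor and quench triplicate cultures at several early times, since pool sizes alone do not measure flux. Freeze the extracts and spend most of your instrument days on LC-MS.

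If the pathway's product is secreted, its accumulation rate in a plate assay may suffice.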